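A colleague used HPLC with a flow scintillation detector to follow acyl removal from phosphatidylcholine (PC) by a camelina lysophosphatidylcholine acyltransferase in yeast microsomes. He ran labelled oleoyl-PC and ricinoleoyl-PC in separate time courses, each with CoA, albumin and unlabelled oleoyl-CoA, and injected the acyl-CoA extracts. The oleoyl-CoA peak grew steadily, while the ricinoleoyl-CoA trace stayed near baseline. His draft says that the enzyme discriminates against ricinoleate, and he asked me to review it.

The conclusion does not follow, because the detector saw only esters that survived incubation. Thioesterases in yeast membranes cleave ricinoleoyl-CoA around five times faster than oleoyl-CoA. Albumin preserves the oleoyl ester but hardly helps the ricinoleoyl ester, and the unlabelled pool cannot save it. A flat trace is expected even when ricinoleate is the better substrate, since almost all of it would be free acid in the organic layer he never injected.

I recommend repeating the work as follows.

1. Check survival by incubating each CoA ester with empty-vector microsomes at the assay's albumin concentration.
2. For each time point, deliver 9 nmol labelled PC to freeze-dried microsomes (about 40 µg protein) from yeast lacking the native acyltransferase. Add 100 µl phosphate buffer, pH 7.2, containing 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA. Incubate at 30 °C for up to an hour.
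3. Run parallel tubes with empty-vector microsomes, and others with active microsomes plus the CoA scavenger DTNB in excess over free thiols.
4. Stop with acetic acid and chloroform/methanol. Save both layers and the protein precipitate, which holds most of the acyl-CoA.
5. Separate the free fatty acids from PC in the chloroform layer, by thin-layer chromatography or calibrated radio-HPLC, and count them.
6. Wash the aqueous layer and protein three times with chloroform. Saponify, acidify, extract, separate and count the fatty acids.
7. Plot (acyl-CoA dpm + free acid dpm − empty-vector dpm from both fractions) / specific radioactivity against time. Compare the initial slopes for the two substrates.

The DTNB tubes should contain only traces of either product. Any free acid that persists may come from a phospholipase and should not be credited to transfer. A tube without added CoA cannot settle this, because thioesterases liberate CoA from the unlabelled ester. The revised draft should describe the ricinoleoyl-CoA intermediate as inferred.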